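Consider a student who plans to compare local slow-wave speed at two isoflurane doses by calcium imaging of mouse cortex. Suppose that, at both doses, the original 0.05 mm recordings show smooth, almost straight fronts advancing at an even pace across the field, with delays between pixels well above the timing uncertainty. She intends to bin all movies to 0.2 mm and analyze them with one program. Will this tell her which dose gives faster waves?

Such data arise as a passing wave raises fluorescence at one pixel after another, giving each an arrival time T. Local speed follows from the slope of that map: v = 1/√((∂T/∂x)² + (∂T/∂y)²).

When fronts are irregular or delays are poorly resolved, this estimate can depend on pixel spacing. In anesthetized mice, coarsening can even reverse the order of two conditions. Straight fronts seen only after binning would not exclude that, since binning can make waves appear more planar.

The student's fronts, however, are smooth, straight and uniform in the fine recordings, with well-resolved delays at both doses. Each arrival map is therefore close to a tilted plane, whose slope is the same over short and long distances. Repeating the analysis across many spacings would add little.

She should detect waves with identical settings, compute local speeds, take a median for each animal and dose, and compare doses with animals as the replicates. The planned 0.2 mm comparison is sound, and she should proceed with it.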